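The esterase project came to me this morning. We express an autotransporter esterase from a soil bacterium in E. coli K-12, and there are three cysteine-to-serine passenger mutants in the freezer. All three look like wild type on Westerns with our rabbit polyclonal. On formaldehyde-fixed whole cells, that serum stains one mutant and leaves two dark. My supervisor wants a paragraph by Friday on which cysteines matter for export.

The stained mutant is out, provided the cells were intact. What do I really know about the other two? The serum recognizes them denatured. Losing a disulfide could rearrange the folded passenger and bury the few epitopes available on cells, with export and activity unharmed. That explanation rests on little evidence, but I can't claim a defect without excluding it.

Shaving comes first, since I can read it by Western with our existing serum. I'll start with 20 µg/mL proteinase K on 10^9 unfixed cells/mL at 37°C and find a time when wild-type passenger is gone but a protease-sensitive periplasmic control remains. Then I'll stop the digests and run them beside untreated cells. Vanishing mutant bands would mean export.

I'll also build C-terminal passenger insertions of triple FLAG, clear of the cysteines, check expression, and co-stain with tagged wild-type, untagged and export-defective controls.

I'll write "required for export" only if a mutant shows no surface tag or release and resists digestion until permeabilized. Any disagreement goes into Friday's paragraph as unresolved.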